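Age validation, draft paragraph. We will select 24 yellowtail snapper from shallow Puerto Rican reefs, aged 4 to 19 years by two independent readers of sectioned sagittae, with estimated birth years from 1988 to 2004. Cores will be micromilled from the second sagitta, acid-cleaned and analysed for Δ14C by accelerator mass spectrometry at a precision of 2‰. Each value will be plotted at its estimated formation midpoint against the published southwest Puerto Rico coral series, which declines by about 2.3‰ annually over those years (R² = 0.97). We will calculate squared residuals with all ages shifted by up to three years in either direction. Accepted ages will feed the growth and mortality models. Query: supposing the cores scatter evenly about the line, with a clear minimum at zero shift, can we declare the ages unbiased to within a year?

At 2.3‰ per year, an analytical error of 2‰ corresponds to about 0.9 years per fish, or 0.18 years for the mean of 24. Even if natural variation doubled the scatter, the 95% interval would be roughly ±0.7 years, so sample size is adequate. Milling beyond the core is also a modest concern, since including 10% of material formed two years later would shift the date by only 0.2 years.

Those figures leave out any difference between coral and otolith that all the fish share. Such an offset does not average away, and on a straight decline it is indistinguishable from a constant ageing error. Fish underaged by two years would have cores 4.6‰ above the line, but if their nursery carbon ran 4.6‰ below the coral, they would scatter evenly about it with a clear minimum at zero shift. The R² describes only the coral's own fit, and two readers can miss the same annulus.

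An offset of just 2.3‰ would therefore consume the whole one-year allowance. Can that be excluded? Shallow habitat makes depleted deep water unlikely. Diet typically supplies around a quarter of otolith carbon, so food would have to differ from seawater by about 9‰, which is a lot for recently fixed carbon. However, the coral records one locality, while juveniles occupy seagrass and mangrove nurseries that may receive different amounts of runoff, limestone groundwater and ocean water. Differences of a few per mil between sites, or between laboratories, are plausible, and nothing in the design measures them. A minimum at zero would require offset and ageing error roughly to cancel, so it argues against gross error, but a bias of one or two years needs little coincidence.

The result would not, with high confidence, establish accuracy to within a year, although the ages may well be correct. The paragraph should say that they are consistent with the coral chronology, assuming no offset between coral and otolith. The stronger claim should wait for otolith material of known formation year, ideally archived young of the year from comparable nurseries within 1988 to 2004, analysed alongside the cores so that the offset and its uncertainty enter the shift test.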